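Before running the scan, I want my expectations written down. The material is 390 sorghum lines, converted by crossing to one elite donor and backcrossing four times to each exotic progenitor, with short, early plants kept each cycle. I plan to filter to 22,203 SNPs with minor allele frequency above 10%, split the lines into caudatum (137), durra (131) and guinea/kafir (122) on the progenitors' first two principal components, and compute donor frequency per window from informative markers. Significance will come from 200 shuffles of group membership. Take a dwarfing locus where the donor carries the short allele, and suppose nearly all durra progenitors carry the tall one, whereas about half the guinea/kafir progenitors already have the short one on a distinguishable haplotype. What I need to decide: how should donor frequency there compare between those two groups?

I'll start from what the breeder sees, which is height. In a cross to a progenitor with the tall allele, keeping short plants favours the donor segment every cycle. Where the progenitor already has an equivalent short allele, the donor copy offers no advantage, so four backcrosses should dilute it to about 1/32, or 3%. Nearly all durra lines are in the first class, while guinea/kafir lines are split about evenly between the two.

Could the grouping create or hide that difference? Clustering converted lines might, because shared donor segments would influence the group assignments I then compare. But I am using the progenitors' principal components, which conversion cannot have affected. A few borderline assignments would soften the contrast slightly, and erasing it would take extensive mixing of the groups.

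I also wonder whether the already-short progenitors would drop out for lack of informative markers. If they shared the donor haplotype, I would mostly score the tall progenitors, and both groups could look equally high. Here their haplotype is distinguishable, so provided my windows retain the SNPs that distinguish it, those lines count as progenitor. A haplotype present in about 60 progenitors is common enough that the 10% frequency filter should not generally remove its markers.

Finally, selection on a linked maturity or height gene could pull donor DNA into the already-short lines. It would have to be tightly linked and strongly selected in most of them to close the gap, and nothing given suggests that.

I therefore expect donor frequency to be clearly higher in durra, roughly twice that in guinea/kafir. If the short allele was required in every conversion, that means about 90 to 100% against about 50%. Weaker selection would lower both while roughly preserving the ratio. With groups of 131 and 122, a gap near the full size should stand well outside the shuffled differences.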